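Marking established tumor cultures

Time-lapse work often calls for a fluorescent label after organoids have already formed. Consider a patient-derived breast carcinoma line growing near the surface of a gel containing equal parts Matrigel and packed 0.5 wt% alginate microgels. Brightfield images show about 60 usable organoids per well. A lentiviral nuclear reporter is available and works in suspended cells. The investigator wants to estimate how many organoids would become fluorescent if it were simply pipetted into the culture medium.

Multiply the usable count by a provisional fraction of 0.8–0.9, giving about 50 positive organoids per well. Reasoning from the ingredients would predict almost none, since set Matrigel obstructs transduction and conventional alginate has a fine mesh. The composite, however, admits vector far more readily, for reasons not yet established. Few systems have been examined, so confirm the fraction a few days after a trial dose, using pure Matrigel, suspension-transduced and vector-free controls. The estimate counts organoids containing label and does not imply that all their cells fluoresce.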